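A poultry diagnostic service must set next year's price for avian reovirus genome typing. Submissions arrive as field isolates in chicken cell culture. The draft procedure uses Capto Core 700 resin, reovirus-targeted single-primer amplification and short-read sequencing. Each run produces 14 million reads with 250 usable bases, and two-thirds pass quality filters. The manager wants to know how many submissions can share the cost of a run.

Let V and H be the amounts of viral and host RNA entering reverse transcription, and let s be the amplification's preference for virus. The viral read fraction is approximately f = sV / (sV + H).

Resin retains only material under about 700 kDa, so H probably remains large, and s is too small to compensate. Field isolates typically give f = 0.01–0.05. A culture-adapted control may have much larger V, masking the problem.

The remedy is to shrink H, which is largely ribosomal. Before making cDNA, bind DNA probes to chicken 18S, 28S and mitochondrial RNAs, then apply RNase H, DNase I and bead cleanup. This usually lifts f above 0.5.

N reads of length L with pass rate q give depth NLqf / 23,500. Setting depth to 200 gives N = 28,200 / f here. A run therefore holds about 10 undepleted samples at f = 0.02, or about 50 depleted ones at a conservative 0.1, before allowing for uneven pooling.

Price the service with depletion included. Because these fractions are thinly supported, measure f on real submissions first.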